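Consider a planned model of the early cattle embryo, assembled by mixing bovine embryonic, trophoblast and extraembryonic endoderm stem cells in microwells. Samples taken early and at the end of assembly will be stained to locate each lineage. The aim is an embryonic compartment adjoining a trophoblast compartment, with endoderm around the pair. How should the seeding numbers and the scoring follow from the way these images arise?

An image records which cells ended up touching. Endoderm can form a closed layer around both compartments or around the embryonic one alone. Both look fully coated, so coverage cannot identify success, and embryonic–trophoblast contact needs its own score.

With mouse cells, surplus endoderm can produce the second arrangement. Mouse endoderm adheres to embryonic cells more strongly, on average, than trophoblast does, so it probably wins the competition for that surface. That explanation is unproven, and the endoderm's softness may contribute or be responsible instead. Either account favours limiting endoderm.

It follows that you should start low, provisionally borrowing the mouse recipe of four to five endoderm, five to six embryonic and about fourteen trophoblast cells per microwell. Findings vary among labs, and these amounts are not established for cattle. Compare five with ten endoderm cells, other inputs fixed, in three repeats. Score about 100 structures per dose and time point for exclusion, coverage and correct form. This tests dose and leaves the mechanism open. Choose five unless ten consistently improves correct form without increasing exclusion.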